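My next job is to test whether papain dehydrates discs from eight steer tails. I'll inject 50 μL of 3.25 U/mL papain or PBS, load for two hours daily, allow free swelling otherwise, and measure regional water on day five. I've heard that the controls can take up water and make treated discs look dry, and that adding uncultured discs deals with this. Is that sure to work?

A gap between two cultured groups cannot show which one moved. Day 0 discs do show that, within the precision of my measurements. If PBS outer annulus swells while papain tissue stays near fresh values, I'll avoid mistaking the gap for drying.

They won't tell me why it happens or prove the treated tissue unharmed, since papain might remove water that swelling replaces. Nor am I sure to find swelling, because results vary between labs. I'll check fresh against PBS-cultured discs from about five animals and use that pilot to see whether eight tails are enough.

Then I'll randomize each tail's discs among day 0, PBS and papain, wash them identically, and sample the first group straight away. For outer annulus, inner annulus and nucleus separately, I'll weigh about 50 mg immediately, lyophilize to constant mass and calculate water (%) = 100 × (wet − dry)/wet.

I'll report every region against both references, and describe treated tissue as having dried from its fresh state only if it falls below day 0.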